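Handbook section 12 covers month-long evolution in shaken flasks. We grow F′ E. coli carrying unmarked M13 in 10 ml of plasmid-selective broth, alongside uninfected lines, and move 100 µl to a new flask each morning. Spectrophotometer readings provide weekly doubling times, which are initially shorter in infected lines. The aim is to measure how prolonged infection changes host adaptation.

A report based on doubling times could credit infection for the performance of lines that no longer contain phage. Plain dilution can leave most flasks without M13, even under plasmid selection, and they may still grow quickly.

1. Start uninfected ancestor from the freezer each evening, so that the supplement does not evolve.
2. Mix 9.8 ml of broth, 100 µl of the previous culture, and 100 µl of ancestor diluted 1:100. Fresh hosts probably offset imperfect inheritance by supporting new infections.
3. Adjust the ancestor's dilution if the overnight densities differ, keeping it near 1% of the inoculated cells. Large additions displace evolving hosts.
4. Supplement uninfected lines equally, because the added cells introduce gene flow.
5. Every fifth transfer and at the finish, spot 2 µl of filtrate from each flask on 0.7% agar seeded with ancestor. This detects production and reveals contaminated controls.
6. Test negative cultures by PCR, since defective or integrated genomes can remain.

The lowest effective supplement is unknown, so pilot several fractions, including zero, in your flasks.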